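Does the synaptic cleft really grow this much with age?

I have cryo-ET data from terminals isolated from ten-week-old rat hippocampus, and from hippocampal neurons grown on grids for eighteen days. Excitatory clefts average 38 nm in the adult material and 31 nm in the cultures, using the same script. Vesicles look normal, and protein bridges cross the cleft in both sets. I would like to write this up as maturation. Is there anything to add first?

Sort your isolated terminals by whether the postsynaptic membrane closes on itself. Hide the widths, scroll through the full depth of each tomogram, and score a sealed compartment, an open patch, or uncertain if you lose the outline.

The reason is that a terminal carrying just a patch (a synaptosome) can have a cleft near 40 nm where an intact synapse has about 31 nm, and the scatter tends to be greater too. Those with a sealed compartment (synaptoneurosomes) stay around 32 nm. That could account for your whole age effect. Bridging proteins, normal vesicles and a good postsynaptic density do not rule it out.

Next, make sure each preparation supplies both types. If yours do not, homogenize again and use the supernatant from a 10-minute spin at 800 g. The two types then share age, buffer and imaging conditions, which your adults and cultures do not.

Tabulate them separately. Their combined average runs at about 32 + 8f nm for an open fraction f, so three quarters open would give 38 nm without any maturation.

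Then calculate open minus sealed for every preparation and check that it is consistent. Finally, set the sealed values beside your cultures. If they agree, the excess points to isolation. If both adult classes are wider, investigate buffers, measurement settings and tissue source, which includes age. Quote native widths only from intact synapses or sealed terminals that agree with them. The open ones remain good for studying postsynaptic organization.

Treat my figures as provisional, because support is thin and the mechanism is untested. They apply to terminals frozen straight from low-salt sucrose with EDTA, and purified material returned to physiological saline may not widen. Also say where your script measures, since center-to-center distances exceed surface-to-surface ones by 4–5 nm.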